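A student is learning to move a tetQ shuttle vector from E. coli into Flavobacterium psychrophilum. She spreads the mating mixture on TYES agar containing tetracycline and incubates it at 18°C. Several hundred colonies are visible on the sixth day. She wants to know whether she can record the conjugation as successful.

**1. What does her count establish?**

It establishes neither success nor failure. Recipients without any plasmid can form hundreds of colonies on this medium by days 6–7.

**2. How can she recognize that background?**

She should run an otherwise identical mating with a plasmid-free donor. Similar counts mean the selection is uninformative.

**3. What change would help most?**

She should exchange tetQ for aac(6′)-aph(2″) and use 10 µg/mL gentamicin. Transconjugants should appear in 3–4 days with the control blank. Strains may differ, so she must check that control and confirm candidates by plasmid extraction.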